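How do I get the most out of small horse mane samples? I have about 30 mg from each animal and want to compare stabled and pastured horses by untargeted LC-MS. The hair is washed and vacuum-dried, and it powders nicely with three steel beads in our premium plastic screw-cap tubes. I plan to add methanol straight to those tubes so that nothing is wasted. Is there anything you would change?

Tip the powder into a clean, tared tube while it is still dry, and extract it there. Milling leaves even premium plastic scratched, and methanol pulls contaminants out of that surface. They add false peaks and can weaken the ionization of real compounds. You can correct for a little abandoned powder with a balance, but no blank filter will recover a suppressed peak.

Leave the beads behind, and resist scraping or rinsing the old tube. Record the powder's mass, add 1 mL of methanol, and sonicate in an ice bath for an hour. Centrifuge, vacuum-dry a fixed volume of supernatant at room temperature, and redissolve it in 100 µL of 1:1 acetonitrile and water. Report intensity per milligram of transferred powder.

Put hair-free tubes through everything, including milling and a mock transfer, and drop features below three times their blank level.

The evidence for the size of the benefit is thin, so test your own tubes. Compare feature counts and total signal between blanks extracted where they were milled and blanks given the mock transfer.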